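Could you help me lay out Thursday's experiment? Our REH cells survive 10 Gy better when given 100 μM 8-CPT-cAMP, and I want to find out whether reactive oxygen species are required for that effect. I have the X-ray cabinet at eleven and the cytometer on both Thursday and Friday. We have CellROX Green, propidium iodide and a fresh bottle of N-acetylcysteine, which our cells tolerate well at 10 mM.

Get some ascorbate before Thursday. Although N-acetylcysteine is harmless alone, it triggers heavy apoptosis in REH cells once 8-CPT-cAMP is present, even without X-rays. Protection would seem to vanish whether or not oxidants were involved.

Seed at 4 × 10⁵ cells/mL in two matching plates, each holding vehicle, ascorbate, agonist and both. Add 100 μM ascorbate at 9:15 and your agonist at 10:15, then irradiate one plate at eleven.

At one o'clock, read CellROX to verify that ascorbate suppresses the oxidants your treatment generates. For a control, give spare cells 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate.

At eleven on Friday, stain with propidium iodide and look at the unirradiated double treatment first. Clear excess death over the single treatments means you need another scavenger. Otherwise, compute 1 − (irradiated viability / matched unirradiated viability) for each treatment.

If the agonist lowers this value just as much despite reduced oxidants, that argues against dependence. If its benefit shrinks along with the oxidants, confirm with a second compatible scavenger.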